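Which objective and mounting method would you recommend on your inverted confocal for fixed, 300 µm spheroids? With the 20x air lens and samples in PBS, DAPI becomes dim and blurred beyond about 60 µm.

I'd clear the spheroids and use a 20x to 25x multi-immersion or glycerol objective, around NA 0.75 to 0.8, with at least 0.5 mm working distance. Clearing matters most, because scattering in PBS limits depth with any lens.

1. Permeabilize in 0.5% Triton X-100 and stain overnight with DAPI at 1 to 2 µg/mL. A far-red nuclear dye such as DRAQ5 does better at depth.
2. Wash, remove nearly all the PBS, and clear in 60% glycerol with 2.5 M fructose for a few hours or overnight.
3. Mount in that solution on #1.5 glass with a 0.5 mm spacer. Check that the spheroids rest on the bottom, since floating wastes working distance.
4. Set the correction collar for the immersion medium, then fine-tune it at mid-depth. Start at 1 Airy unit with 1 to 2 µm steps, raising laser power with depth.

A 25x or 30x silicone objective is also excellent. If you only have the air lens, clearing will still help, though axial distances need correcting.

If the core stays murky, try ethanol dehydration followed by ethyl cinnamate. It clears more strongly, but shrinks samples, can quench fluorescent proteins and attacks some plastics.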